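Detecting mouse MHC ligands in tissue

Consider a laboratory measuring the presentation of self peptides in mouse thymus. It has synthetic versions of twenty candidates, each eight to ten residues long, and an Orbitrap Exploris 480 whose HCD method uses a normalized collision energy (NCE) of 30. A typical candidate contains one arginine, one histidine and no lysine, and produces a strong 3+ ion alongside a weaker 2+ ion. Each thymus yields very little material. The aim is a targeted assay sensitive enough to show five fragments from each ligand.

Begin by comparing each precursor's charge with its number of arginines, lysines and histidines. Count them at any position, and leave out the N-terminal amine. An ion whose charge exceeds the count is called overcharged. Here the 3+ ion is overcharged and the 2+ is not.

Basic side chains hold protons. A surplus proton is thought to move along the backbone and promote cleavage at very low energy. A short, overcharged 3+ ion can therefore perform best in the mid-teens, about half the default, whereas ions that are not overcharged should start at 26 to 30.

It is tempting to compromise in the low twenties to secure enough fragments. However, five specific fragments can already be abundant in the mid-teens, and further energy breaks long ones into uninformative pieces. Intact precursor in the spectrum is no reason to go higher.

Measure the optimum as follows, taking overcharged ions first.

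1. Infuse the synthetic peptides in pools with no shared isolation windows.
2. For each charge state, acquire five scans per setting from NCE 4 to 42, in steps of 2 and in random order. Starting at 20 could miss the peak.
3. Retain fragments at least three residues long, and remove precursor-derived ions.
4. Average the replicates and rank the fragments at each energy. Choose the energy that maximizes the absolute intensity of the fifth, and verify a decline on both sides.
5. Divide this intensity by its counterpart at NCE 30. A ratio of 1.5 or more, with p below 0.05 by a one-sided Welch's test, indicates a clear benefit.
6. Establish the dominant charge by LC-MS, and record reference spectra at the selected energy.

Adjacent charge states can differ by about ten units, but the evidence is too limited to use this as a fixed correction. Sweep each one, and repeat the measurement when changing instruments.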